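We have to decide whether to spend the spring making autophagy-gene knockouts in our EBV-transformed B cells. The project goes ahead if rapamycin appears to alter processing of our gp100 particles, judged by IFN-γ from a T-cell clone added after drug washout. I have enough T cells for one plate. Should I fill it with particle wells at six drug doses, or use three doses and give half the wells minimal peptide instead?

Choose three doses with peptide. Rapamycin-treated EBV-transformed B cells draw less IFN-γ from T cells even after extensive washing, and this happens with peptide that needs no processing at all. The likely explanation is general suppression of the readout. Six particle-only doses could thus give you a convincing decline and launch months of knockout work without any evidence about processing. Early checks of viability, uptake and surface MHC-I won't protect you, as they look normal.

Use amounts of peptide and particles that give similar, subsaturating responses, reserving some T cells for titration if you don't know those amounts. Include both antigens with vehicle and at each drug dose. Express every response as a fraction of the vehicle response to the same antigen, then compare the particle and peptide fractions directly. Measure particle uptake in parallel, which costs no T cells.

If the fractions fall together, this plate gives you no processing-based reason to start the knockouts. If they separate and uptake cannot account for it, you have a possible processing effect. Make that your criterion for going ahead.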